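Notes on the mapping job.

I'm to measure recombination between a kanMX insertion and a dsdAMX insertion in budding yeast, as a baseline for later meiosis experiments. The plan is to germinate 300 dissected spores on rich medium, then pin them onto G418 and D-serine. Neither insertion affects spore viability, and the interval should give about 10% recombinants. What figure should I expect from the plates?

Selective loss of one spore class is the obvious concern, but neither insertion affects viability.

What bothers me more is that I recognise a rare event by a mismatch between two tests. A mistake in either test then looks like the event. Since ordinary cases greatly outnumber rare ones, random mistakes add more events than they hide.

For me, a parental spore misread on D-serine becomes a recombinant. If a tenth of those calls were flipped at random, I'd lose one percentage point of true recombinants and gain nine false ones, reporting 18%. So I should expect 10% only if the calls are good, and otherwise probably more.

I can't assume that they are good. The dsdAMX marker can be misscored much more often than antibiotic markers, though the evidence is narrow and the cause unexplained. My parents could score perfectly, and opposite errors could cancel to leave 1:1 segregation.

I'll type the dsdAMX site by colony PCR in all 300 spores, including apparent parentals. A flanking primer, a cassette primer and a primer in the replaced sequence will distinguish the alleles by size. I'll retest conflicts from single colonies and calculate the baseline from the final calls.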